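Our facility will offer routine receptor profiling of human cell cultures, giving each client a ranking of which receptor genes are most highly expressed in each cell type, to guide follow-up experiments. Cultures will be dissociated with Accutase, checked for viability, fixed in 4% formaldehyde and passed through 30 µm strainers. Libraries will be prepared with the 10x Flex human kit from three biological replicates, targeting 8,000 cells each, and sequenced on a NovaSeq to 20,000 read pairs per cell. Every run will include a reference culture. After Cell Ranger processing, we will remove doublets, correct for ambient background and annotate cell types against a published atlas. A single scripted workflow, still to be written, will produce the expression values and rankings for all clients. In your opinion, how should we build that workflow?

The workflow has to support comparisons between different genes within a cell type, which asks more of this assay than comparing one gene between samples. Several upstream worries seem manageable. Accutase may cleave surface proteins, but you are measuring RNA, and prompt fixation limits stress responses. Your depth will leave rare receptors undetected in many individual cells, but pooling by cell type should recover useful counts. Doublet removal and ambient correction address the main sources of misassigned signal.

The harder problem is that Flex counts ligated probe pairs. A gene's count depends on its abundance, but also on how many probe pairs target it, how efficiently they hybridise and ligate, and whether their sites are present and accessible in the expressed isoforms. These factors largely cancel when the same gene is compared across samples. They do not cancel between genes, so a well-detected receptor can outrank a more abundant one. Receptors absent from the probe set cannot appear at all.

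Ordinary normalisation would leave that bias intact. Scaling by library size does not change the order, transcript length correction is inappropriate for probe counts, and dividing by probe number ignores unequal efficiency. Your reference culture will track drift, but without an independent measurement it cannot reveal a bias shared by every run. The rankings could be highly reproducible and still send clients after the wrong receptors.

I would build the workflow around counts pooled by cell type and replicate, with two precautions. First, calibrate gene-specific efficiencies against length-corrected bulk RNA sequencing of matched cultures spanning your receptors, and check the correction on cultures withheld from fitting. Second, rank only receptors that pass that check, using broad abundance tiers, and report the others as uncalibrated or not assayed, with comparisons across cell types where measurable. I am confident that uncorrected rankings risk misleading clients, though less sure how many receptors will calibrate well. The resulting tiers would describe transcript abundance, which may differ from surface protein.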